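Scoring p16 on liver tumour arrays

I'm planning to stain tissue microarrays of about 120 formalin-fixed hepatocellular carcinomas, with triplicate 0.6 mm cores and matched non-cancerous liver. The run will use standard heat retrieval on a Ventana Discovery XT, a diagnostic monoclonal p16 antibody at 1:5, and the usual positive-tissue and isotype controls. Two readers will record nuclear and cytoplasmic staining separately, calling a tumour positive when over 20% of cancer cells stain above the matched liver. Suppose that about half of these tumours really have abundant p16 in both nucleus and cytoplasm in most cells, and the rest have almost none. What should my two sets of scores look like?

The two scores could diverge if processing hid nuclear p16 while leaving the cytoplasmic pool visible. Formalin cross-links proteins and masks epitopes, but heat retrieval largely reverses this, and diagnostic p16 antibodies routinely stain both compartments in paraffin sections. Dewaxing and peroxidase blocking have no particular tendency to strip fixed nuclear p16. Heavy haematoxylin can obscure faint nuclear signal, and a 1:5 dilution may weaken staining if the antibody is supplied ready to use. However, these effects would have to push abundant staining in most cells below a 20% threshold. That is unlikely, and a loss of that size would show in the positive tissue.

The opposite concern is extra cytoplasmic colour. Hepatocytes and many liver carcinomas are rich in mitochondrial biotin, which heat retrieval exposes, so streptavidin-based detection can produce granular staining without p16. Bile, lipofuscin and residual peroxidase can also add brown colour. To alter the calls, this background would have to exceed the matched liver in over a fifth of tumour cells and go unrecognized. Tumour and liver need not have equal background, but an isotype control on the same array would reveal the difference. With biotin-free multimer detection, the biotin route disappears altogether.

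Small cores could miss patchy expression, but three cores should readily distinguish tumours staining in most cells from those with almost none. Occasional positive hepatocytes in cirrhotic liver are unlikely to close that gap.

The nuclear and cytoplasmic scores should therefore agree closely, with about 60 of the 120 tumours positive for both and about 60 negative for both, less any lost cores. Percentages should cluster well above the cutoff or near zero, with only a few discordant cases. A large cytoplasm-only group would be unexpected and should prompt inspection of the isotype slide and the nuclei in the positive control.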